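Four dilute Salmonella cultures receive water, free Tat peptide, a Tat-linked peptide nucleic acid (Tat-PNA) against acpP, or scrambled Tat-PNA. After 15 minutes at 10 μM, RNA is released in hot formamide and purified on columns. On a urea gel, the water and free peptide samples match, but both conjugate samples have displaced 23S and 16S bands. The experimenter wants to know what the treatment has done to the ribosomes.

**1. Does this gel demonstrate antisense damage?** No. The scrambled sequence behaves identically, and hot formamide extraction after Tat-PNA exposure can displace these bands even in column-purified RNA.

**2. Doesn't the free Tat lane clear the procedure?** It does not, because the peptide alone can miss this artifact, as can conjugates of other carriers. Validation requires cells given each actual conjugate.

**3. Which experiment settles the matter?** Divide a treated culture, lyse one portion with formamide and the other gently with lysozyme, and keep the columns constant. Normal bands after lysozyme alone implicate the extraction.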